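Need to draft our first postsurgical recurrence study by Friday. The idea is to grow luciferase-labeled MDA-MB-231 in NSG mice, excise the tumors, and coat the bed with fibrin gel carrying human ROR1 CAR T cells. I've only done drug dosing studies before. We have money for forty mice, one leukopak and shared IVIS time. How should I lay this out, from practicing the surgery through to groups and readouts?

I'd use eight mice to practice surgery and confirm recurrence, then four groups of eight: gel alone, gel with control T cells, gel with CAR cells, and locally injected CAR cells without gel.

- Freeze matched, identically expanded T cell batches, confirming killing and escape from gel.
- Implant one million ROR1-verified cells in the fourth mammary fat pad, resecting at 100 to 200 cubic millimeters.
- Learn surgery and analgesia with your veterinarian, leaving a consistent remnant that regrows in at least 80%.
- Give three practice mice control T cells, since local donor cells, especially unexpanded ones, may clear small remnants without a CAR.
- Randomize after excision and apply about two million CAR-positive cells, matching total cells in controls.
- Image after surgery, every two days through day eight, then weekly, shielding the primary site to see lung metastases.

Make blinded time to local recurrence your primary endpoint, or prespecify early tumor burden if control cells clear the practice tumors. Follow for six weeks, weighing twice weekly, because graft-versus-host disease can appear from week four.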